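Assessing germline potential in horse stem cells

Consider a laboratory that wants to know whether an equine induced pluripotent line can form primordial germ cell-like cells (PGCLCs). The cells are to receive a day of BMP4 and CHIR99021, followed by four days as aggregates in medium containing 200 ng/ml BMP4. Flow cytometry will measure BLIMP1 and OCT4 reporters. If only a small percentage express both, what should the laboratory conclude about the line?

A hasty verdict of poor germline potential could blame the line for a fault of the medium. After preinduction with BMP4 and a WNT agonist, more BMP4 can suppress PGCLC formation. This is established in one rhinoceros line, which makes it something to test in horse cells.

Divide a single preinduced batch among aggregates given no BMP4, an intermediate dose and 200 ng/ml, holding everything else constant. The BMP4-free wells are a candidate induction condition and must never serve as the negative control, as they may contain the most PGCLCs. Instead, undifferentiated cells define the BLIMP1 gate and reporter-free cells define the OCT4 gate.

On day 4, compare the double-positive percentage and the yield, calculated as positive fraction × live cells per aggregate. When added BMP4 performs best, retain that dose. When omission performs best, verify the cells by SOX17, TFAP2C and OCT4 staining, repeat, and adopt it. When all conditions fail, turn to preinduction and WNT inhibition. Judge the line by its performance under the best condition found.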